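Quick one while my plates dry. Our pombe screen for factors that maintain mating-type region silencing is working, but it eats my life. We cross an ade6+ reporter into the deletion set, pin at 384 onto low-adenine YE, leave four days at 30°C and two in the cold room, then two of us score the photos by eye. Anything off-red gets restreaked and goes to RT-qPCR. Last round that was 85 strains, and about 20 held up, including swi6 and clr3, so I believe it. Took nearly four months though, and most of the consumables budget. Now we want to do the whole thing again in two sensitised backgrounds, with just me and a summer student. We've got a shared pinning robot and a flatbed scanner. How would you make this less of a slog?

I'd shortlist by growth without adenine, since many deletions probably alter pigment without affecting silencing. This is less certain outside centromeres, so first cross your 20 confirmed hits and some false positives into both backgrounds and compare growth with colour. Check that the parents grow poorly and mild hits stand out. That sets your cutoff.

Then screen both together in quadruplicate on PMG with and without adenine, for about five days. Scan with fixed settings and measure colony size, flagging sick strains. Take strong and intermediate growers whatever their colour, and skip those barely above the parent. You may lose some weak effects.

Re-pin candidates instead of restreaking, and save RT-qPCR for the best new hits.

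If colour separates your controls better, scan redness normalised to plate median, adjusting adenine for pale backgrounds. Drop any hits also pale in an ade6 mutant without the reporter.

If either background already grows well without adenine, switch to ura4+ and score colony size on 5-FOA and without uracil.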